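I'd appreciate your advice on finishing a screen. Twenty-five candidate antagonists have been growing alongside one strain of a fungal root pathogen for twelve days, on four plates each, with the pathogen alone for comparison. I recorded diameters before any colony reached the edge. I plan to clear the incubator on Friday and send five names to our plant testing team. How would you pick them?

Before discarding anything, subculture the pathogen from every plate onto fresh medium. Diameters cannot show which colonies are dead, and killers may be sitting among your average performers because lysis can follow expansion.

Take equal plugs from matching positions, away from the candidate. When those from the pathogen-only plates are growing well, calculate vitality as 100 × treated regrowth/control regrowth, subtracting the plug. Zero points to killing, and around 100 indicates full recovery. Check agreement among the four plates, and flag any candidate that came along with the plug, as it could still be holding the fungus back.

Meanwhile, repeat the screen with a second pathogen strain alongside the first, since lethality may not carry over. Include a non-antagonistic isolate to learn how much growth is lost simply by sharing a plate.

For each strain, put vitality beside inhibition, 100 × (diameter alone − diameter paired)/diameter alone. Lead with candidates that sharply reduce one strain's regrowth and inhibit the other more than the inactive isolate does. After identity and safety checks, send strong reversible inhibitors too, as killers are not proven better on plants.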